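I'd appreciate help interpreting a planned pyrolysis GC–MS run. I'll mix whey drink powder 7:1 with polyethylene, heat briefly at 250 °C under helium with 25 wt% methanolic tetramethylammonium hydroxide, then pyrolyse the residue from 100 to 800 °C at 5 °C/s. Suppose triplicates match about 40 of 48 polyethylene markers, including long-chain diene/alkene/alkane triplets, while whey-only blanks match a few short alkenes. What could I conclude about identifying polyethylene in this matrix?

Matching about 40 of 48 markers in triplicate points strongly to polyethylene. The competing source is milk fat, whose fatty acid chains can also crack into alkenes and alkanes. Those chains are mostly 18 carbons or shorter, however, so they cannot supply an extended series of long-chain diene/alkene/alkane triplets. The hydroxide treatment also converts much of the fat into methyl esters that can volatilise beforehand, and your whey-only blanks show that the matrix contributes just a few short alkenes. Losing eight markers does not erase the homologous pattern. You can conclude that the method identifies polyethylene in this whey powder at the tested loading of 12.5% by weight, with the long-chain triplets as the diagnostic evidence.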